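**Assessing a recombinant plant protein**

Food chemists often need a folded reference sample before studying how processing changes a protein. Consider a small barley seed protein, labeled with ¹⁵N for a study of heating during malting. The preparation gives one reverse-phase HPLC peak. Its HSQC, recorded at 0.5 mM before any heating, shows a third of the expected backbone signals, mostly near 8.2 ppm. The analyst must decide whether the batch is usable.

Test for aggregation before rejecting the batch. Clumps of folded molecules tumble slowly, so only their flexible parts may show, mimicking disorder. Record a much longer spectrum at about 20 μM, then add the detergent CHAPS in increments to roughly 10 mM, keeping pH and temperature steady. If many dispersed signals emerge, the protein is probably folded. This approach has little validation, so check particle size by light scattering. Since detergent may hinder interactions, run any binding test without it too, observing a labeled partner.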